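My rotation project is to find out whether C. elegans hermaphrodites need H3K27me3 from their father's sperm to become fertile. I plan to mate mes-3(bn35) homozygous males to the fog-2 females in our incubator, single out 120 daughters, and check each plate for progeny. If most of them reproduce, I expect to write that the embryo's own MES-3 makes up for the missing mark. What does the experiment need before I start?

Each fertility score comes from a particular father, mother and temperature history, so it reflects more than the daughter's genotype. With mes-3/+; fem-2(ts) mothers, fathers lacking MES-3 leave about nine in ten homozygous daughters sterile, and about three quarters of heterozygous ones despite their functional copy. Both maternal mutations are reportedly needed. My fog-2 females have neither, so fertile daughters alone wouldn't demonstrate rescue.

I need mes-3(bn35)/hT2-GFP; fem-2(b245ts), maintained at 15 °C. I'll move L4 hermaphrodites to 24 °C and take their feminized, GFP-positive daughters as mothers. Males will come from the same stock at 15 °C, with first-generation GFP-negative homozygotes as test fathers and heterozygotes as controls. I'll rear the offspring at 15 °C, separate them by GFP, and compare fathers within each genotype.

Excess sterility will show that paternal MES-3 matters, with the missing sperm mark as the probable but unproven link. I'll order the stock today and run this cross as the positive control beside any fog-2 plates.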